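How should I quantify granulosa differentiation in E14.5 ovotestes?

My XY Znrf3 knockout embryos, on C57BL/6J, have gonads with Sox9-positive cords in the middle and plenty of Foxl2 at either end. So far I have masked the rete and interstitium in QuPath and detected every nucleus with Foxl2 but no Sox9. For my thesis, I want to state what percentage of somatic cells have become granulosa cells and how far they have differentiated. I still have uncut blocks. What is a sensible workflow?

Foxl2 is also expressed by supporting-like cells (SLCs), a Pax8-expressing population that expands greatly and becomes feminised in this mutant. They normally sit near the rete, but mutant Pax8 expression reaches the ovarian poles, so your mask probably leaves many in. The resulting overcount could be substantial, although it has not been measured in sections.

1. Co-stain Foxl2, Sox9, Pax8 and Nr5a1, including XX and XY controls of the same stage and strain.
2. Confirm Pax8 staining in mesonephric tubules, but set its threshold from negative-control background. This matters most, because the SLCs richest in Foxl2 have the least Pax8.
3. Score each pole, the centre and the mesonephric border separately.
4. Call Foxl2-positive cells lacking both Pax8 and Sox9 candidate granulosa cells. List Foxl2/Pax8 cells as possible SLCs, and Pax8-negative Foxl2/Sox9 cells as mixed.
5. Calculate 100 × candidates / gonadal somatic cells, then repeat with all Foxl2-positive, Sox9-negative cells. The gap indicates ambiguity without giving strict bounds, since Pax8 occurs outside SLCs and faint SLCs or precursors can pass as candidates.
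6. Stain adjacent sections for Sox9/Fst or Col18a1/Sulf1, because SOX9 and FOXL2 proteins rarely coexist even in mixed cells. Wild-type testes should have almost no mixed cells by E14.5.

Label these counts provisional, as the scheme is unvalidated and no known marker cleanly separates the types. For actual proportions, run single-cell RNA sequencing on individual gonads, cluster them with the controls, and count granulosa cells, SLCs and precursors separately.

To measure differentiation, rank genes by ROC area for distinguishing wild-type granulosa cells from other XX cells. Add them sequentially to a generalised linear model, keeping those that improve cross-validated discrimination until it plateaus, at roughly 25–50 genes. Repeat for Sertoli cells among XY cells. Plot both scores for every supporting cell and read them alongside the clusters, because SLCs can score highly as granulosa too.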